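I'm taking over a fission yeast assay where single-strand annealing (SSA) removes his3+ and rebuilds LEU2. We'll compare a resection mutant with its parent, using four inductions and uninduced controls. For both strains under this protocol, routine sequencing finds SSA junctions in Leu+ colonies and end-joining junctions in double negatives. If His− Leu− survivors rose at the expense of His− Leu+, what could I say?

I'd be inferring repair from growth, and an indirect sign can miss the real thing, much as a phage can reproduce in a bacterium without making visible plaques. To mislead me, that would require SSA products hiding among the Leu− colonies, as happens in fft3Δ, where they mimic a pathway switch. But junctions and phenotypes agree in these very strains under these conditions. My double negatives are what they appear to be.

I'll count the plates as usual, correct for uninduced background and compare the four inductions. A reproducible shift would let me report that end joining accounts for a larger share of the mutant's survivors, and SSA for a smaller one.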